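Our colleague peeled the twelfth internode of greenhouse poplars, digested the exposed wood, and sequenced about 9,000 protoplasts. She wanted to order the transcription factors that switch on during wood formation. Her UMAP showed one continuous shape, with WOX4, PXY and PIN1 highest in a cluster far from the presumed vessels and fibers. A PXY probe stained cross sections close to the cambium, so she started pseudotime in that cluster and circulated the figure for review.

The root needs more evidence, because this cluster could be ray parenchyma, an endpoint. Most cambial initials come away with the bark, and poplar rays express all three markers, so rays can rank highest among the cells left. Starting there would run their lineage backward.

The staining cannot exclude this, since rays cross the young xylem beside the cambium. Rays would also lie far from vessels and fibers on the plot. Even the continuity may mislead, because ray and fusiform precursors look alike midway through differentiation.

I would establish the endpoints before drawing any arrows.

1. Laser-microdissect references from the same internode. Collect fibers from transverse sections, pitted vessels from tangential sections, and rays from only the middle of tangential sections, since oblique rays at the edges overlap fibers. Aim for three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections. Allow roughly six times longer for rays.

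2. Sequence these and correlate every cluster with each reference across the transcriptome. Also count shared upregulated genes, using adjusted P below 0.05 and at least twofold enrichment. Name a cluster only when both measures agree. This step matters most.

3. Look for photosynthesis genes in rays, expansins in vessels, and strong secondary-wall and monolignol expression in fibers. Moderate monolignol expression is compatible with rays.

4. Inspect ANT and PEAR1. Their near absence suggests that peeling removed initials and phloem.

5. Trace each endpoint's upregulated genes backward to seek separate ray and fusiform origins. Meristem gene sets should peak there, while wall genes should climb toward vessels and fibers. Compare that order with serial tangential sections, treating HD-ZIP III expression only as support.

Results from other labs are mixed, and how often this reversal occurs is unknown, so let the references decide for these trees. Without lineage tracing, the proposed origins and paths remain hypotheses.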